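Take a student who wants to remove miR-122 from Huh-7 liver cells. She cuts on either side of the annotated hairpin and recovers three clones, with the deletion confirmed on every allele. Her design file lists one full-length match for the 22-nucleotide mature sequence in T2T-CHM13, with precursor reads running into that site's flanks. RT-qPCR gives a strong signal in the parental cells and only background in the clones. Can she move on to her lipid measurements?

Yes, she can. When would we hesitate? Older assemblies omit most ribosomal DNA, so a very short microRNA, such as miR-1275, can be annotated in one place while also matching transcribed ribosomal repeats. Labs disagree about whether those repeats supply mature RNA, so you would check in your own cells. But look at her file. She has a unique match in a complete assembly, backed by precursor reads from that locus. She has also measured the mature RNA, and it is gone. These are ordinary knockouts, and she should start the lipid work.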